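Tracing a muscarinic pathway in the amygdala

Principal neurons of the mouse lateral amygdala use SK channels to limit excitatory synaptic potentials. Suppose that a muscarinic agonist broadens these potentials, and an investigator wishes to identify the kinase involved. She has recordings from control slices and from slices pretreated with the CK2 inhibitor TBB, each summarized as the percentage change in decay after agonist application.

Percentages conceal the starting point. TBB can broaden EPSPs independently of SK channels, leaving an agonist little room to act even though it still inhibits them. The kinase should therefore be tested on the current itself. Under voltage clamp, with sodium and KCNQ currents blocked, record tails following 100 ms steps from −50 to +10 mV at baseline, in agonist and in 100 nM apamin. Calculate F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Inhibiting a necessary kinase shifts F toward 1 compared with vehicle. Because reports conflict, check TBB's own effect on decay in each new preparation.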